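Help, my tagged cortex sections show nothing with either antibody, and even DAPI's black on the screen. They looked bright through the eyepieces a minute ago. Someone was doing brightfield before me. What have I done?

Most likely nothing, and the light is simply still going to the eyepieces. Move the light path selector to the camera port. It's usually a rod or knob near the eyepiece head or on the side of the stand, or a button in the software. If the sections looked bright by eye, your lamp is working and there is fluorescence to capture.

If the screen stays black, use the DAPI channel and check these in order:

- The previous user's brightfield exposure may be only a millisecond or two. Start live view, set 100 to 200 ms, and press auto contrast, since a wide display range can make a good image look black.
- The software may be closing the shutter or moving the filter turret when you acquire. Watch whether excitation light reaches the slide, and load a fluorescence configuration if it doesn't.
- The wrong camera may be selected, particularly if there's a colour one for brightfield. Choose the monochrome camera and its port.

For a quick test, turn on the transmitted lamp during live view. An image means the camera path is fine and the fluorescence settings need fixing. If it's still black, recheck the port, restart the camera and software, then ask the facility manager.

Close the fluorescence shutter between checks so your sections don't bleach.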